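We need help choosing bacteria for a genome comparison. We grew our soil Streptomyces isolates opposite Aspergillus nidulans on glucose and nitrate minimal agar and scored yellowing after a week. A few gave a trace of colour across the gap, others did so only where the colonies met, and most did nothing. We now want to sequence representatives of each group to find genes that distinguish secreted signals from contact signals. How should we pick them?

Retest the isolates before picking any, because your groups may not reflect different mechanisms. Minimal agar lets Aspergillus grow so densely that induction barely shows, possibly because each cell is underdosed. Strains secreting the same inducer could therefore fall into all three groups and spoil your comparison.

**First, confine the food to plugs.** This is the decisive change, since it keeps the responding mycelium thin. Cast plates without added carbon or nitrogen, using 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre of agar. Bore two opposing 15 mm wells, trying several distances. Fill one with Aspergillus minimal agar containing 1% glucose, 10 mM nitrate and necessary supplements. Fill the other with M79 agar (10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, pH 7.2).

**Second, score again.** Seed the respective plugs with 1 µL of fungal spores at 5 × 10⁶/mL and 1 µL of bacterial spores at 5 × 10⁸/mL. Over roughly a week at 30°C, watch for yellow on the facing side before the colonies meet. Use the fungus alone as a starvation control and S. rapamycinicus as a positive control. Retry weak cases with less fungal growth.

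**Third, exclude hidden contact.** Repeat positives with the bacterium inside dialysis tubing, or substitute 10 µL of sterile-filtered supernatant from a seven-day culture on a small plate. Both usually give fainter colour.

**Fourth, verify the chemistry.** Divide the agar across both colonies into 1 cm squares. Extract each with 3 mL of acetonitrile, acetic acid and water (79:1:20), and compare absorbance at 400 nm with orsellinic and lecanoric acid by LC-MS.

**Finally, select genomes.** Sequence confirmed inducers and close relatives that remain negative, without assuming those relatives need contact. The design's benefit is known only qualitatively from one pairing, so compare old and new scores to see how much it matters for your collection.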